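When you inhibit glycolysis in cultured neurons with 2-deoxyglucose (2DG), holding the glucose:2DG ratio constant does not hold toxicity constant. Because the sugars compete for transport and hexokinase, it is tempting to treat mixtures with the same ratio as equivalent, or the dilute one as gentler. But in low-density mouse hippocampal cultures about two weeks old, 10 mM glucose with 20 mM 2DG causes no detectable excess death for up to 96 hours, while death at 48 hours rises progressively through 5/10, 2/4 and 1/2 mM. The mixture with the least inhibitor kills the most. This trend rests on limited evidence, so rely on its direction rather than on any threshold.

Testing low glucose alone will not reliably warn you. Without 2DG, glucose down to 2 mM causes no clear extra death over four days, although a small effect is not ruled out.

Why the dilute mixtures kill is unknown. Tolerance of 1 mM glucose alone is not established, so low glucose itself could explain the deaths at that level.

Start at 10/20 mM rather than a scaled-down mixture. It works in Neurobasal A with B-27, but is not a proven optimum. Then check it in your own cultures:

1. Compare the mixture with normal medium and with a control containing the same glucose, with mannitol replacing 2DG to match osmolarity. Score death as propidium iodide-positive nuclei divided by Hoechst-positive nuclei, across independent preparations.
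2. If the glucose-matched control also shows excess death, correct the medium first. If only the mixture does, don't assume that diluting it will help. Compare several absolute concentrations at the same ratio, each with its own control. Pairs above 10/20 mM are not established as safe.
3. Confirm survival beyond the planned exposure, for example to 96 hours for a 48-hour treatment.
4. Verify inhibition in the exact mixture you choose. A lower NADH/NAD+ ratio than in the matched control after two hours is a workable, indirect sign.

Surviving neurons are not unaffected. Expect 48 hours at 10/20 mM to roughly halve evoked excitatory currents in isolated hippocampal neurons that synapse onto themselves, and to reduce firing in dense networks.

Neither the trend nor the tolerance of 10/20 mM is established for other culture types or media, and other ratios remain open, so run the checks there too. Choose by absolute concentrations as well as ratio, and proceed only with a mixture that inhibits glycolysis while matching its controls for survival.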